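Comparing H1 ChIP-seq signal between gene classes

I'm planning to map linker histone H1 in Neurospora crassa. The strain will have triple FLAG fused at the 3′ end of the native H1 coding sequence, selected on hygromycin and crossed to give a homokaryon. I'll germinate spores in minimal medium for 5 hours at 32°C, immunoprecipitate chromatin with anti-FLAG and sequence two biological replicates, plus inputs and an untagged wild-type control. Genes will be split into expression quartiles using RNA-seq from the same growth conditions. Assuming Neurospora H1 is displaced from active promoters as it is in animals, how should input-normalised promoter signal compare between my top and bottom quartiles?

Let's start with what we measure, which is DNA recovered with FLAG-tagged H1 relative to its abundance in the input. Less H1 at a promoter means a lower ratio. If H1 were spread evenly regardless of transcription, we would see roughly overlapping profiles for the quartiles.

Could the tag mislead us? H1's basic C-terminal tail helps it grip linker DNA, and triple FLAG is acidic, so it might weaken binding somewhat. But we are adding only about two dozen residues, leaving the tail and globular domain intact, and expressing the protein from its own locus with no untagged H1 to compete. A general loss of affinity would lower recovery in both quartiles. To reverse our comparison, the tag would have to redirect H1 towards active promoters, which is unlikely.

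What else could change the signal? Highly transcribed, open regions can appear nonspecifically in immunoprecipitates, which would partly fill in the dip. That background would have to rival the specific recovery of an abundant chromatin protein, and our untagged control will show whether it comes close. Active promoters also have fewer nucleosomes, so a dip would show lower H1 occupancy without establishing less H1 per nucleosome. That limits the mechanistic claim but leaves the direction unchanged.

So we expect lower input-normalised promoter signal in the top expression quartile than in the bottom one. Aligned on transcription start sites, the top quartile should show the deepest trough around and just upstream of the start, with the middle quartiles probably falling between the extremes.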